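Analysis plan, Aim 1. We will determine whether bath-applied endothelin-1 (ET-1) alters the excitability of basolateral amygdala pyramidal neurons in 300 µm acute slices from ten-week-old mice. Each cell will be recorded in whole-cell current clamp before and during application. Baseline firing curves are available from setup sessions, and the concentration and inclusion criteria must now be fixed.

The working concentration will be set by vascular tolerance and is expected to be about 200 pM. We will not seek a maximal response, because ET-1 at 1 nM or more constricts slice vessels, destabilizes recordings and can abolish spikes, mimicking neuronal inhibition.

Because evidence for this boundary is limited, we will pilot 50, 100 and 200 pM, adding 25, 50 or 100 µL of 100 nM stock per 50 mL of bath. Each dose gets a fresh slice, with a nearby large vessel imaged before and during exposure. We will adopt the highest dose producing no narrowing or tissue shift, with series resistance within 15% of baseline for 30 minutes.

Outcomes will be changes in firing frequency and threshold current, measured with 500 ms steps from 0 to 500 pA and compared with time-matched vehicle. We anticipate a partial reduction in firing. Cells that cannot spike at any current will be reported separately as suspected artifact or injury. A small effect will not justify raising the dose into the vasoactive range.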